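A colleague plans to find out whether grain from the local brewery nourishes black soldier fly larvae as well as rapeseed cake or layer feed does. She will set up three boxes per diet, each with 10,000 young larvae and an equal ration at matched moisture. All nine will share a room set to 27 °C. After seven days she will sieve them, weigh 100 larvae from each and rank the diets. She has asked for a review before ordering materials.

Most people would first check the thermostat, shuffle the shelf positions and perhaps push a probe into each box at sieving. None of that shows what happened inside the feed during the week. Brewery grain and rapeseed cake get hot early, whereas chicken feed warms later. Their cores can stand more than 20 °C apart near day three and still agree at sieving.

I recommend these changes.

1. Keep the nine boxes, with layer feed as the control. From the day of setup, take core, edge and room temperatures every day.

2. At each visit, weigh a sample of larvae and note where they are clustered. Animals at the walls may not be experiencing the core temperature.

3. Graph temperature and weight together for every box. If the diets are no further apart in temperature than boxes of one diet, the planned comparison stands.

4. If they are further apart, present growth as the outcome of the feed together with the conditions it generates.

She should resist concluding that small larvae in hot grain were stunted by heat. That is possible but has not been shown. The fibre could be both a good insulator and a poor food, and larvae do fairly well on rapeseed cake even though it runs hot.

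If she needs to separate the explanations, a reasonable first attempt is to repeat every diet with and without cooling, at the same ration, moisture and larval density. She should verify that the cooled curves match, count survivors and compare each diet with its own uncooled boxes. A gain larger than the scatter among boxes implicates overheating, while continued poor growth means heat is not the whole explanation. The approach is unproven, and cooling may also shift pH and microbial breakdown.

She can order the materials, adding a probe thermometer, and should rank nutritional value only among diets whose temperatures track together.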